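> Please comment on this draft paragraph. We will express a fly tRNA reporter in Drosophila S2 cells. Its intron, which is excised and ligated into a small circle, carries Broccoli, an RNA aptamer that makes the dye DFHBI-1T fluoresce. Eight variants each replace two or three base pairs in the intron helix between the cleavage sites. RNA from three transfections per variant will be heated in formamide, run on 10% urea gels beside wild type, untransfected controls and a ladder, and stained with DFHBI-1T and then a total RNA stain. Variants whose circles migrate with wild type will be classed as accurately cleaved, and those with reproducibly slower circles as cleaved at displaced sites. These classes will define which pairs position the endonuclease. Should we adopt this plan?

I am being asked to read cleavage position from mobility, so I need to know whether a correctly cut intron could ever run slowly. Displaced cuts could certainly make a larger circle, but that may not be the only way to get the band.

Could it be an unrelated cellular RNA? Broccoli staining and the untransfected lane make that unlikely. Could it be a loading or gel irregularity? Three transfections run beside wild type should deal with that. Differences in expression or aptamer brightness would change intensity rather than position, so I can drop those too.

That leaves shape. Formamide, heat and urea are supposed to remove it, and for most short linear RNAs I would trust them. But the strands of a helix in a small covalently closed circle cannot move far apart, and they can pair again readily after heating. I also know that stable RNA stems can persist in urea, and that circles migrate anomalously in polyacrylamide. The mutated helix lies between the cleavage sites, so the substitutions stay in the circle. Changing two or three pairs could alter how much of it remains folded during the run, making a more open, slower circle of exactly the wild-type length.

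Would anything in the plan expose that? A folding shift would repeat in every transfection. The ladder cannot calibrate it, and both stains would show the same displaced band. Worse, the pairs that matter most for helix stability would look like the pairs that position the endonuclease, giving me a convincing but false mechanism. Comigration is not proof either, since two cuts displaced in compensating directions could preserve length.

I cannot say that folding will shift these particular variants, but I am confident that this gel cannot distinguish it from miscleavage. I would not adopt the classification as drafted. I would keep the gel to show circle production, reverse transcribe and sequence across the ligation junction for wild type and all eight variants, and assign cleavage sites from those junctions.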